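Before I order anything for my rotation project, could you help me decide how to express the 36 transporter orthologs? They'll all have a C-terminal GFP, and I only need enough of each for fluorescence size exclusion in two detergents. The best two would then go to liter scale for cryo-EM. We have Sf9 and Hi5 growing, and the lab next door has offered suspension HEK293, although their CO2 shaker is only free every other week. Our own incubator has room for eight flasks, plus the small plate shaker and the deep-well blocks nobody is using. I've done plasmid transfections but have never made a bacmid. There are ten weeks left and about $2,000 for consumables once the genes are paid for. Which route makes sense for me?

I'd screen by transient plasmid transfection of Hi5 in your deep-well blocks, then make baculovirus only for the winners. FSEC needs very little protein, and this avoids 36 bacmids and the shared shaker.

Order the genes in a vector with both an immediate early and a very late promoter, such as pIEx/Bac. Polyhedrin alone won't work without virus.

- In weeks 1 to 3, while the genes are made, optimize transfection with a known GFP-tagged membrane protein. Start with 2 to 3 mL per well in 24-well blocks at 27 °C, using 1 million cells, 1 µg DNA and 4 µg PEI per mL. If yours are 2-mL, 96-well blocks with round wells and U-bottoms, use 0.5 to 1 mL at about 1,200 rpm on a 3-mm orbit, since Hi5 tend to settle at lower speeds. Other formats need their own speed, so check for sediment in the pilot.
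- In weeks 4 and 5, screen everything, harvesting at 48 to 72 hours. Solubilize half of each pellet in 1% DDM and half in 1% LMNG, both with CHS, spin hard, and rank by peak shape before height.
- In weeks 6 to 10, make virus for the top four, recheck by FSEC and scale up two. pIEx/Bac uses flashBAC-style cotransfection of Sf9, so there's no bacmid prep.

This should fit your budget if you already have a column, but price the detergents and viral DNA first.

If the pilot signal is too weak, or these are mammalian transporters known to struggle in insect cells, use pEG BacMam in HEK293. That screen fits into one free week.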